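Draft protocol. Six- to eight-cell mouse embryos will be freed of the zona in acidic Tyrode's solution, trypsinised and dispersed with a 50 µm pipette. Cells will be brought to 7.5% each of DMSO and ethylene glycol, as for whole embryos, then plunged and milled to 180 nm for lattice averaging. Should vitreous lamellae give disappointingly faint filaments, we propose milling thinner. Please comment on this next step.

Comments. The draft makes the sample easier to protect without reconsidering how much protection it gets. Margins created in this way tend to go unnoticed, because too little produces an unmistakable defect, whereas too much merely makes the data mediocre.

Dispersal reduces the diameter from about 80 to 35 µm, leaving roughly a threefold excess of cryoprotectant. The ice will look excellent while the filaments lose contrast against the solvent, probably at some cost to alignment. Thinner milling would sacrifice particles and leave that solvent unchanged.

These cells need only 2.33% of each agent for reliable vitrification, but 1.75% leaves it incomplete. Work down to that boundary first:

1. Equilibrate in KSOM with 1.75% of each for 3 minutes, then 2.33% of each for 3 minutes.
2. Deposit cells in 2–3 µL of the final solution, keeping them apart, since clusters vitrify worst.
3. Blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane.
4. Repeat with slightly higher and lower final doses, and retain the lowest that reliably yields vitreous lamellae.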